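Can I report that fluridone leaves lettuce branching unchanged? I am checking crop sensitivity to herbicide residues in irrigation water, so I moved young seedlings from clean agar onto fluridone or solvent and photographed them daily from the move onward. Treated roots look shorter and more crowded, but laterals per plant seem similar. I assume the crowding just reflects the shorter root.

Not yet, because similar totals can conceal two opposite changes. Transferred Arabidopsis makes extra laterals on its old root, probably from a short-lived auxin increase, and far fewer on subsequent growth. Your photographs can test whether lettuce does too. Use each root's starting length to locate its original tip, then tally laterals on both sides of that point for every day, looking especially at days three and four. Compare each side with the same side in controls, and report lengths too. A surplus on the old portion is real stimulation, which scoring new growth alone would overlook.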